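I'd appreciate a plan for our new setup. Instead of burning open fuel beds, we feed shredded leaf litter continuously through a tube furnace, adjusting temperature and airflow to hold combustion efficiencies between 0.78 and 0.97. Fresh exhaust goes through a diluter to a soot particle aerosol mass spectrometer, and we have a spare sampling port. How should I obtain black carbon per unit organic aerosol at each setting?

End your black carbon sum at C₄⁺ for every setting. Your furnace changes how the smoke is made, but the particles still cross a laser that probably chars their organics. At your least efficient settings, an all-cluster total could be around 90% artifact, hiding the trend you want. Even the conventional five-ion total is unsafe, because C₅⁺ carries more of the excess than any other ion. A laser-off background cannot contain this signal, so subtracting one won't fix it.

First, reprocess your calibration to get a relative ionization efficiency for C₁⁺–C₄⁺. Next, sum those ions in nitrate-equivalent mass at each plateau, scaling C₁⁺ from C₃⁺ by the calibrant's ratio. Divide by that ionization efficiency, by collection efficiency, and finally by concurrent laser-on organic aerosol.

Because the approach has little validation across instruments, put filters on the spare port. Measure elemental and organic carbon thermal-optically, correcting for vapor with quartz behind Teflon. Your ratio should track elemental carbon divided by 1.8 times organic carbon at both ends of your range.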